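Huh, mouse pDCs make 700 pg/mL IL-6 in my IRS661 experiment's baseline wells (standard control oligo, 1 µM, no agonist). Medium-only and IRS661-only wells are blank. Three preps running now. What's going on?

My bet is the control oligo itself. The usual "inactive" 15-mer for IRS661 can induce IL-6 and some IFN-α in mouse pDCs at 1 µM, while looking inert on agonist-driven IFN-α. The mechanism is unclear. Your blank medium and IRS661 wells argue against generally activated cells.

1. Check the order sheet for that sequence (TCCTGCAGGTTAAGT), CpG motifs or an ordering mistake. Switch to an equimolar, fully phosphorothioated 20-mer scramble of IRS661 without the 5′ TGC motif, CpGs or G runs. Choose a tested one or screen two.

2. Less likely, the stock contains stray agonist or endotoxin, the latter acting mainly on contaminating myeloid cells. A fresh lot in fresh water should fix that, but even endotoxin-free 15-mer can stimulate.

3. A mix-up is unlikely across three preps, but repeat with new dilutions.

With spare cells, compare old and fresh control at 0.1, 0.3 and 1 µM, alongside the scramble. Activity in both lots implicates the sequence, while activity only in the old one implicates the stock. Accept the scramble only if it matches vehicle on both IL-6 and IFN-α, with and without agonist, and with any transfection reagent alone.

If any preps are already dosed, finish them and save supernatant. Compare IRS661 plus agonist with agonist alone, and report the control separately without subtracting it, since an active control can exaggerate apparent inhibition. Until you have a clean control, showing that IRS661 spares a CpG response helps support specificity.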